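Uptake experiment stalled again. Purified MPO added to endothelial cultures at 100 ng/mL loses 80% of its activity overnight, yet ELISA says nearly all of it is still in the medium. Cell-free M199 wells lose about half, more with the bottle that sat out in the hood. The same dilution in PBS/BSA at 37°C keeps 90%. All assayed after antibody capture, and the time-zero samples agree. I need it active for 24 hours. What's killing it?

My best bet is that the medium is generating hydrogen peroxide, which slowly inactivates MPO as it turns over. Riboflavin in M199 makes peroxide and superoxide in light, fitting the worse result from the hood bottle, and ascorbate and thiols can add more by autoxidation in the dark. Endothelial oxidants probably explain the extra loss with cells. Since you capture and wash before assaying, simple assay interference is unlikely.

Run one overnight cell-free comparison of fresh, light-protected M199 and the hood bottle, each with and without catalase at about 200 U/mL. Include your PBS/BSA control, and cells with and without catalase. Sample at 0, 4, 8 and 24 hours and calculate activity per ng of MPO. Catalase rescue implicates peroxide. If rescue is partial, try adding SOD at 50 U/mL. If your M199 is serum-free, also test 0.1% BSA, which may be protecting your PBS control.

For the real experiment, use fresh medium wrapped in foil, work with the hood light off, and add thymol-free catalase before the MPO. If that falls short, try riboflavin-free medium or replace the MPO-containing medium every four to six hours.

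Catalase will also suppress MPO's oxidant production, so use medium replacement if you are studying its downstream effects. For uptake alone, a two to four hour pulse followed by a chase may be enough.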